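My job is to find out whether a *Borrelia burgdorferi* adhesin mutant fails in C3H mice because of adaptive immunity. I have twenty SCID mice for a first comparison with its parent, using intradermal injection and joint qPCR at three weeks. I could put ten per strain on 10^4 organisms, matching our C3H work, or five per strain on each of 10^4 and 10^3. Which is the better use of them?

The first option stakes everything on one strong input in a system that offers little opposition. When an outcome tops out easily, something feeble and something healthy can both reach it, and extra replicates merely measure the tie more precisely. Membrane biologists see this with cold detergent, which leaves both weakly and strongly raft-associated proteins insoluble. They have to warm the extraction partway before the weak association fails.

For me, 10^4 organisms in a SCID mouse could be the cold tube. A poor colonizer can match its parent there, probably because burdens have an upper limit. I would then attribute the C3H defect to immune evasion, when the mutant might simply attach badly.

I will split the mice between the doses. A mutant that looks normal at 10^4 can be down thirtyfold or more at 10^3, so smaller groups are reasonable for a pilot, though I cannot assume that mine behaves this way. I need the parent to infect consistently and well above the detection limit. If the strains separate, I will request fresh groups of about ten, including the complemented mutant. If they do not, I will report the doses tested, and withhold a claim of immune dependence until I have compared them near the parent's infectious threshold.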